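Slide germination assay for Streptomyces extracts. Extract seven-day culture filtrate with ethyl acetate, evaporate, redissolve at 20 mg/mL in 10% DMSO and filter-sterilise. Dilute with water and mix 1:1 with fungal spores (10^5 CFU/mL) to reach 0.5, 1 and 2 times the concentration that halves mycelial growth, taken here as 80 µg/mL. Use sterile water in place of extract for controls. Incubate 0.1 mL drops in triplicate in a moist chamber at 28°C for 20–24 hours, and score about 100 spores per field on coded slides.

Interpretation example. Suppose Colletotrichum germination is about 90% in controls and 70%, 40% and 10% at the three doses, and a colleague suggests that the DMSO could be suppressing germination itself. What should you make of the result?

Your colleague has a fair reason to ask, since the water control contains no DMSO and the solvent rises in step with the extract. A dose response alone therefore can't separate them, but the amounts can. Your final extract concentrations are 40, 80 and 160 µg/mL, which are 500-fold, 250-fold and 125-fold dilutions of the 20 mg/mL stock. Because that stock is only 10% DMSO, the spores see 0.02%, 0.04% and 0.08%.

As a rough guide, fungal spores usually tolerate 0.5 to 1% DMSO, and strong inhibition generally takes several percent. Your highest level is about twelve times below the 1% commonly used in antifungal testing. It amounts to roughly 11 mM, which is also too little to impose meaningful osmotic stress. To explain your result, DMSO would have to cut germination from 90% to 10% at a concentration tens of times lower than would normally be needed.

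Evaporation could concentrate the drops overnight, but a 100 µL drop at the top dose would have to shrink to 8 µL just to reach 1% DMSO. That is unlikely in a moist chamber and would be obvious when you scored it. The 90% germination in controls also shows that the spores had enough time, moisture and oxygen.

You should read this as dose-dependent inhibition of Colletotrichum germination by the extract. Relative to controls, inhibition is about 22%, 56% and 89%, putting the half-effect concentration at roughly 70 µg/mL, close to the value for mycelial growth. A 0.08% DMSO control would be an easy addition to the next run, and I would expect it to match water, but its absence doesn't undermine this result.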